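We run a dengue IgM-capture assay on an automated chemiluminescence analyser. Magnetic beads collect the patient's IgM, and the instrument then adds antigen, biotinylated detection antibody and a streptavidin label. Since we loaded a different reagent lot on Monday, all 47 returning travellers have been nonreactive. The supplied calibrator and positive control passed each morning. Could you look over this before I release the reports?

Hold the reports for now. Your calibrator and positive control may be biotinylated IgM, which links bead to label directly. That would produce light even with failed antigen or detection antibody, while every infected traveller read nonreactive.

Reload the specimens with a negative serum and an independently confirmed dengue IgM serum, preferably a reliable weak positive. Release the negatives only if both read as expected in that run. If the known positive is missed, reject the run and retest with a working lot or another validated assay. Keep both sera in future runs.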